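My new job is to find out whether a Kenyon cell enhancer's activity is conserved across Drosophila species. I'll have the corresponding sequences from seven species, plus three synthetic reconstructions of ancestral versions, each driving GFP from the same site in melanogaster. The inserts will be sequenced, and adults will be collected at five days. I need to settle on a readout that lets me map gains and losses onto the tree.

Every loss that I draw will rest on seeing nothing in one line. That makes me ask what else must be true for anything to be seen. The cells have to be present and retain their identity, and if either condition fails, a working regulatory sequence may leave no trace.

So a line with disturbed Kenyon cells could become a false evolutionary loss, and one false ancestor could change how I read a whole branch. The hints of this problem come from a few synthetic enhancer lines, with the cause unsettled. I can't assume that it affects mine, but a common site, correct inserts and glowing relatives can't tell me that it doesn't.

My readout will therefore have two channels: rabbit anti-GFP, and mouse anti-Dachshund to identify the cells independently. I'll stain about ten brains per line with a known positive, locate the Kenyon cell clusters anatomically and image their whole depth. Only normal Dachshund without GFP will count as no detectable activity. If Dachshund labels other neurons but the clusters show neither signal, I'll report the line as inconclusive and put a question mark on the tree.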